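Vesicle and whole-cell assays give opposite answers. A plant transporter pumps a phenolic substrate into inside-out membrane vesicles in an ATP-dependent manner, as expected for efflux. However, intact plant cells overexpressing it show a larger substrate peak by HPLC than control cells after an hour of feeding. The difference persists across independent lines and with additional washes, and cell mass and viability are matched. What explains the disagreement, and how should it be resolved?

The likeliest explanation is that the peak represents only part of the substrate in the cells. Plant cells rapidly glycosylate phenolics, and an exporter can raise the free pool while depleting the much larger conjugated one, so both assays may reflect export. Why the free pool rises is uncertain, but transporter in internal membranes may deliver glycosides to compartments that hydrolyse them. ATP-dependent uptake into inside-out vesicles is the more direct evidence of direction, provided it is absent with empty vector and an ATPase-dead mutant.

Quantify parent and conjugates in cells and medium, by LC-MS or by HPLC before and after complete beta-glucosidase hydrolysis. Sum the moles in cells (C) and medium (M), calculate retention as C/(C + M), and check recovery against the dose. Lower retention than controls, with more in the medium, supports export.

A product can also coelute with the parent or revert to it during extraction. Check the peak by LC-MS against a standard, using cold methanol extracts and a shallower gradient. Include unfed cells, since overexpression may raise an endogenous compound.

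If total retention really is higher, the favourite is localisation. A pump in the tonoplast or another internal membrane still moves substrate out of the cytosol, but stores it inside the cell, beyond the reach of washing. Such membranes also contaminate plasma membrane preparations, so both results could be correct. Image a functional fluorescent fusion with membrane markers, and check which marker the transport activity follows on fractionation. Comparing isolated vacuoles with protoplasts tests storage directly.

If both higher retention and plasma membrane location hold up, consider an indirect increase in loading through altered medium pH, altered conjugation or induced uptake. Buffer the medium, and use inducible expression to limit adaptation. An effect that persists with the dead mutant does not come from pumping. True import is the last possibility, as it would not readily explain the vesicle result.

After these checks, measure efflux directly. Preload control, overexpressing and dead mutant cells to similar internal concentrations, transfer them to substrate-free medium, and sample cells and medium at 0, 2, 5, 10, 20 and 30 minutes. Quantify parent and conjugates, ideally using isotope-labelled substrate. Faster appearance in the medium supports export, whereas greater retention with vacuolar enrichment supports sequestration.

Should that remain ambiguous, reconstituting purified protein into liposomes will establish whether it transports parent or conjugate without interference from metabolism.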